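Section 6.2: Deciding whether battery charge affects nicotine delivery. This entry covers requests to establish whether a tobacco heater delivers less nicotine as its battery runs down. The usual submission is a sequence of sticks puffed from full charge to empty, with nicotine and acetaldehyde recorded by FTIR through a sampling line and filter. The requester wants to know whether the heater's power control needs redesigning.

Compare charge levels using only the earliest sticks on a freshly cleaned path.

1. Clean the line and renew the filter for each charge level, because accumulating condensate can absorb nicotine and mimic a fading heater, even when cigarette controls hold steady.
2. Count the first stick, because discarding it as conditioning loses the least affected reading.
3. Stop each run before nicotine drops or increasingly trails acetaldehyde, because either change suggests retention in the path.
4. Compare means from replicate short runs before recommending a redesign, because one continuous sequence confounds battery drain with deposit buildup.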